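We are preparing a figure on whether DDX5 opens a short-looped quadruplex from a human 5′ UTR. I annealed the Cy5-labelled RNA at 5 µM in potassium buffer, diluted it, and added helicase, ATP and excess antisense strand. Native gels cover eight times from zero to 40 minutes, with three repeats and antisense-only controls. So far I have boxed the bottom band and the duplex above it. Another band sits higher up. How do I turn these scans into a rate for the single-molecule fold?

Draw a box around that higher band too. G-rich RNA annealed in potassium can form quadruplexes between strands, and opening these gives the same duplex as opening your intramolecular fold. A stable, short-looped fold could remain intact while the larger species supplies all the product. Using only your two boxes would credit that product to the wrong structure, even after control subtraction.

1. Establish what each band is. Run folded RNA without protein, a duplex marker and RNA annealed in lithium. Expect intramolecular quadruplex (M) at the bottom, duplex (D) next and intermolecular quadruplex (H) highest. H should fade in lithium, and a band present without protein cannot be a DDX5 complex.
2. Quantify every lane, including time zero and controls. Calculate T = M + D + H, adding any other RNA signal, then m = M/T, d = D/T and h = H/T.
3. Plot all three fractions over time, with and without DDX5.
4. Calculate U(t) = 1 − m(t)/m(0). This is the intramolecular unfolding your figure should show. Calculate the equivalent for h.
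5. Test across repeats whether m declines, and whether the decline exceeds that with antisense alone. If m is flat, report no detectable intramolecular unfolding and give no rate for it.
6. Fit each fraction that does decline to f(t) = c + A·exp(−kt). Give k as an apparent rate beside that species' starting abundance.
7. See which loss supplies the gain in d, and which decay rate resembles product formation. The totals balance automatically, so only the split is informative.

Should m stay flat, check your enzyme on a less stable, two-tetrad RNA. Evidence that helicases spare the intramolecular form is narrow, so let your own curves decide for DDX5. They will miss refolding before capture and show only net change if the forms interconvert.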